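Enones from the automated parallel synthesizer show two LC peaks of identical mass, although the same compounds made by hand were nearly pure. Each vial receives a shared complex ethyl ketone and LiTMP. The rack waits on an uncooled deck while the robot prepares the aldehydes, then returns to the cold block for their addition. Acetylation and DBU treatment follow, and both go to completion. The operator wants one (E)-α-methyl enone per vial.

The E/Z ratio from this sequence can depend on how warm the enolate became, two reactions before the alkene appeared. Above −30 °C, expect something like one part Z to three parts E. Returning the rack to the cold block or extending the DBU step cannot be trusted to erase that history.

To diagnose the fault, integrate the β-vinyl protons in a crude NMR sample. E is normally the downfield isomer and shows an NOE between its α-methyl and γ-protons. Then run the program with a probe in a vial of THF to find the peak temperature.

To correct it, prepare the aldehydes beforehand and keep the rack cooled. Program 30 minutes at −78 °C after base addition, 20 minutes at an in-vial −50 °C, and a return to −78 °C before dispensing aldehyde. Separate or remake the existing mixtures.

The estimated ratio rests on few ketones and is only a planning figure for enals. Validate the revised program by taking a few vials through elimination.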